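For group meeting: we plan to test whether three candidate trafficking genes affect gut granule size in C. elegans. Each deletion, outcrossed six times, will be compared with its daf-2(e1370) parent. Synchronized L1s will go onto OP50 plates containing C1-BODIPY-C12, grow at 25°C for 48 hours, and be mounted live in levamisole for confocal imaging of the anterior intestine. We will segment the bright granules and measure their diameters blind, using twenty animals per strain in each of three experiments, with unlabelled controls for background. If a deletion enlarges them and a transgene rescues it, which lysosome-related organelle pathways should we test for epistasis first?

Before choosing pathways, we need to consider what animals will be on the slide. At 25°C, daf-2(e1370) larvae enter dauer almost without exception, even with food, and the decision falls within roughly the first day. By 48 hours, when wild type would be around young adulthood, we should expect dauers or larvae about to become them. They stop feeding, constrict the intestine and accumulate fat. A deletion that altered dauer entry could thus change dye uptake and granule appearance, and a transgene would rescue that just as convincingly as a trafficking defect.

The label is a related risk. C1-BODIPY-C12 is a fatty acid analogue that enters lipid droplets as well as gut granules. Both are around a micrometre across, so size will not separate them, and in fat-rich daf-2 animals droplets could dominate the bright objects. We cannot predict the proportion, and unlabelled controls only tell us about background. An apparent enlargement might therefore reflect fat storage.

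The rest looks sound. Confocal resolution of about 0.25 µm should reveal a change from 1 to 1.5 µm, and sixty animals per strain should suffice if we summarize by animal and compare across experiments. Six outcrosses plus rescue make background mutations an unlikely explanation, and brief levamisole exposure is shared by all strains.

We should grow the animals at 15°C until L4, then shift them to 25°C for a day and image stage-matched adults. We should also measure only objects identified as gut granules by their blue autofluorescence in a 405 nm channel, checking the separation with our unlabelled animals. If enlargement and rescue hold, we would test the GLO-1 Rab pathway with GLO-3 first, followed by AP-3 and BLOC-1, favouring partial loss of function because nulls can leave too few granules to measure.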